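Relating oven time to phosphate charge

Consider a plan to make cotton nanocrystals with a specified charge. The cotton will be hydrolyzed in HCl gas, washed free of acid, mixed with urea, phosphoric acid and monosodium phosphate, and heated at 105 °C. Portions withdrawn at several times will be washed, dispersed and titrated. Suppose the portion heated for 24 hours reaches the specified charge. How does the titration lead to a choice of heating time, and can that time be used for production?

The choice follows from what the cure puts into the solid and what the solid meets afterward.

1. Heating attaches phosphate groups to cellulose. At any time t, the solid contains these bound groups along with unused reagents and their decomposition products.

2. Check whether the next operation restricts t. When cotton from a shortened urea/phosphate cure enters HCl gas unwashed, it blackens irreversibly and almost at once at room temperature. A 72-hour cure at 105 °C avoids that outcome. In this plan, however, hydrolysis comes first, and the acid is washed away before urea is added. The cured material never meets the gas, so this problem places no restriction on t.

3. Isolate the bound groups. Free phosphate also consumes base and would inflate the result, so wash each portion thoroughly. Bring every dispersion to the same protonated form, for example with a cation-exchange resin, and determine the dry mass m being titrated.

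4. Convert titrant to charge. Each mole of hydroxide neutralizes one mole of acidic protons. If the bound groups consume a volume V of sodium hydroxide at concentration c, they have supplied cV moles of protons. The charge per unit mass is therefore

   Q(t) = cV/m.

   With c in mol/L, V in mL and m in g, Q is in mmol/g. A phosphate monoester has two acidic protons, so use the same endpoint for the samples as for the specification.

5. Plot Q against t. Because the portions share a formulation and a workup, the curve shows how charge depends on heating time. Select the earliest sampled time at which Q meets the specification.

6. Carry that time into production with the same reagent ratio, temperature and layer thickness, and titrate the product as usual.

Under the stated supposition, Q(24 h) meets the target, and another two days in the oven would guard against an exposure that never occurs. Adopt the 24-hour cure.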